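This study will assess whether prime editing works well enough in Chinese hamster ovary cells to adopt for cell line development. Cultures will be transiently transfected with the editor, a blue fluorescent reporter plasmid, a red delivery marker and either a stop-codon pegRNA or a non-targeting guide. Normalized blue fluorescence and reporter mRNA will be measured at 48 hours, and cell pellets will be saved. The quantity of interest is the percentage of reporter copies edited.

Efficiency will be determined by deep amplicon sequencing of the pellets, dividing exact-edit reads by all aligned reads and tabulating indels separately. Fluorescence loss will be secondary, as it tends to exaggerate editing: nickase targeting alone can diminish reporter protein despite stable mRNA. A matched arm will therefore receive the identical pegRNA with H840A nickase lacking reverse transcriptase. Background will equal 1 − K/N, where K and N are the normalized nickase and non-targeting signals. Its size in hamster cells is uncertain, so no value will be carried over from human cells.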